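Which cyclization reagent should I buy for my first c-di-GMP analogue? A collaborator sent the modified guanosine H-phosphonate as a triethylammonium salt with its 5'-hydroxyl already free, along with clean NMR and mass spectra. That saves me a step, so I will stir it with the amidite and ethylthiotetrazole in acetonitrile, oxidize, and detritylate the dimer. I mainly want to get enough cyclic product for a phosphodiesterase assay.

Secure the dimer first. Your salt may scarcely dissolve in acetonitrile, whichever activator you choose, so keep the step you hoped to save.

For each mmol, use 12 mL of dichloromethane, 10 equivalents of water and 12 mL of 6% dichloroacetic acid in dichloromethane. After 10 minutes, add 18 equivalents of pyridine. Concentrate and co-evaporate three times from dry acetonitrile, with no workup. Couple at 0.1 M with 1.3 equivalents of amidite alone, since leftover pyridinium dichloroacetate probably activates it. This is not widely established, so verify that your residue dissolves before adding amidite.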